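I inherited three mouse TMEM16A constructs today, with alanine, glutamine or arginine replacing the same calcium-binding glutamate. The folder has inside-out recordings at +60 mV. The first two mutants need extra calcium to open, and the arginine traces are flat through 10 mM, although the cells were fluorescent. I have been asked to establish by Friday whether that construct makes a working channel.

That arginine puts a positive charge where calcium should bind, so even working channels could give me flat traces. Strontium is tempting because it is potent on wildtype, but it depends on the same oxygen ligands. I need whichever activator the mutation disturbs least. Cadmium fits: although about 1,000-fold weaker than calcium on wildtype, it generally keeps working at millimolar levels in these single mutants. I won't have to add a cysteine.

I'll make 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES, pH 7.2, and leave out all chelators. After piloting 10 µM to 10 mM on wildtype and the arginine mutant at +60 mV, I'll finish each calcium series with the top cadmium dose. Stopping at 100 µM would barely stir even wildtype. I also need clean washout and no response in untransfected patches.

If cadmium brings up a current, I can report surface channels that open but respond poorly to calcium. I won't call that current maximal. If nothing happens, the question stays open, particularly if the patch has run down.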